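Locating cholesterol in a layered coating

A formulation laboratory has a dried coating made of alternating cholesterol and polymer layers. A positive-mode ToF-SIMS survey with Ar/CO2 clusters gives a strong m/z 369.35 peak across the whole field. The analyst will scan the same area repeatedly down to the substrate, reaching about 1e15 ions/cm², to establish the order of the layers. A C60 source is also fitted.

Most analysts would keep the gentle Ar/CO2 beam, and here they would be right. That habit costs counts in single-pass, positive-mode imaging of dried brain, where C60 gives more cholesterol signal despite greater fragmentation, and faint grey matter calls for water clusters. This coating, however, gives ample signal and will be eroded at high dose, so limiting accumulated damage is what matters. Proceed with Ar/CO2 at constant settings, plot m/z 369.35 and a polymer peak against dose, and read the layer order from their alternation.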